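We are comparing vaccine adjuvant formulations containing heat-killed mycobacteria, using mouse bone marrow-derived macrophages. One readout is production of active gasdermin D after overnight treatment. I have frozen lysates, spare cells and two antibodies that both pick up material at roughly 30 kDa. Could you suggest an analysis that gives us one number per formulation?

Establish which band to count first. Mycobacteria-infected human THP-1 cells can contain two fragments of about this size, with only the upper matching the pore-forming one. Neither approximate mass nor agreement between antibodies separates them. Whether your mouse cultures do likewise needs checking.

Prime your spare macrophages with LPS, stimulate them with nigericin, and run their lysate next to the formulations on a gel that resolves 1–2 kDa differences. Your number is the intensity of the band matching that control's fragment, divided by actin. Leave any neighbor out, because including it exaggerates canonical cleavage.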